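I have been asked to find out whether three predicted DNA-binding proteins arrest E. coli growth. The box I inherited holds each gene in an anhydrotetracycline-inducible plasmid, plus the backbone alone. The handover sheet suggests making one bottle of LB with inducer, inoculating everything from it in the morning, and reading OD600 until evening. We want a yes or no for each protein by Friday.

I should leave the inducer out of that bottle. Given at inoculation, it can slow cells carrying only the backbone, even when plasmid-free cells are fine, and real arrest could disappear against that sluggish control. I will grow triplicates to OD600 0.5, split them, and add 0.2 µg/mL inducer or solvent. Then I will count two-hour doublings as log2(final OD / OD at induction) and ask whether induction costs each construct more than it costs the backbone. This timing is not widely validated, so my backbone's paired curves must overlap first.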